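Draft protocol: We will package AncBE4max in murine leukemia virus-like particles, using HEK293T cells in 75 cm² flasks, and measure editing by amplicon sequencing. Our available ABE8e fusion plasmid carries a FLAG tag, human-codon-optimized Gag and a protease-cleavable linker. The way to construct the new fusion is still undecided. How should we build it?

Comments: A new cargo will inherit another construct's carrier, and because they form one polypeptide, a poorly expressed carrier could restrict both. Native viral Gag can limit AncBE4max packaging, probably in this way, making the editor look weak even in a backbone that suits ABE8e. That requires the native coding sequence to be in the fusion. Yours is already humanized, so there is nothing to recode and an ordinary swap is appropriate.

1. Replace ABE8e with AncBE4max, retaining Gag, the tag, the linker and the export and localization signals.
2. Confirm the finished plasmid by sequencing.
3. Transfect each flask with 400 ng envelope, 3,375 ng Gag-Pol helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Harvest the particles and measure editing over your usual dose range.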